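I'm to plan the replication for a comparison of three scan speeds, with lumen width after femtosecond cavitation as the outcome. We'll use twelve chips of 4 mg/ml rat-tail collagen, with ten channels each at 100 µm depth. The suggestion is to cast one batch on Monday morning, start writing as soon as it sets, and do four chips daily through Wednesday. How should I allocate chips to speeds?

One batch sounds uniform, but its members would be shaped at different times after solidifying, some almost immediately. That matters when a shape is forced open by gas and must then persist alone. A very young network can lose the opening altogether, probably for want of crosslinks.

So Monday's first channels would close as their bubbles collapsed. If I assigned one speed per day, Monday's speed would look useless. If I mixed speeds within days, I'd still spend replicates on closed channels, pulling the means down and inflating the scatter.

I need to fix the casting calendar before the allocation, since set collagen isn't necessarily writable collagen. About 24 hours of ageing gives stable lumens of around 8 µm in this gel, and I have no established shorter wait to rely on. I'll cast four chips on each of Monday, Tuesday and Wednesday, keep them hydrated, and write each group 24 hours later. Every chip gets all three speeds in shuffled positions, with chip and batch recorded for the analysis. I'll take widths by confocal reflectance only once the gas has cleared, and check continuity with 0.5 µm beads.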